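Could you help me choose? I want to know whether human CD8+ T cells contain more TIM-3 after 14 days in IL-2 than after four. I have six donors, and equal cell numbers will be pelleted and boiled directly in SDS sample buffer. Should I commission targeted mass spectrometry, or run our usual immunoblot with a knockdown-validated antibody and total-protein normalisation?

Comparing these two ages with an antibody does make me ask whether it can reach its target equally in both. A closed membrane conceals whatever lies within, so the sample with the larger internal store reads too low. That matters when these cells are stained intact. Late effectors keep much of their TIM-3 inside, and the surface signal can decline even as the total increases.

Concealment needs a membrane to survive until detection, though, and boiling in SDS dissolves them all. Surface and internal TIM-3 will run in the same lane, equally exposed to your antibody. Mass spectrometry would have no hidden pool to uncover.

Run your usual blot, with each donor's two harvests side by side, and report the normalised day 14 to day 4 ratio as the change in total TIM-3 per unit of cell protein, using the unnormalised bands from your equal cell numbers for the change per cell.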